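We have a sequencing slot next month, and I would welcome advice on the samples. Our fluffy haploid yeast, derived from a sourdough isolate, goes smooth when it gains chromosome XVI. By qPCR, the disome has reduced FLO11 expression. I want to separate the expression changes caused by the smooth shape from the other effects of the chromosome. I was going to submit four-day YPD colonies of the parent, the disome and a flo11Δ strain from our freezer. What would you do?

Above all, add a smooth strain that still expresses FLO11. Losing structure may change very little, whereas deleting FLO11 can shift many genes, even its own regulators. Because your disome represses FLO11, it could resemble that deletion without shape being responsible.

1. Make two independent cis3Δ isolates in the parent, plus a second flo11Δ. Support for cis3Δ comes from one background, so verify that yours is smooth and keeps most of its FLO11 transcript. Otherwise, try another structural gene.
2. Sequence everything together, leaving chromosome XVI out of normalization. Calculate log2 fold changes against the parent, and subtract one for that chromosome's genes in the disome.
3. Take the quietest equally smooth mutant as your estimate of the shape effect. Plot each deletion against the disome and judge the sizes of the strongest changes, which correlation alone can hide.
4. Call changes of similar size in all smooth strains candidate shape effects. Those shared only with flo11Δ are consistent with reduced Flo11, and those unique to the disome suggest other chromosome effects.

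Restoring FLO11 expression in the disome would help test the Flo11 explanation.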